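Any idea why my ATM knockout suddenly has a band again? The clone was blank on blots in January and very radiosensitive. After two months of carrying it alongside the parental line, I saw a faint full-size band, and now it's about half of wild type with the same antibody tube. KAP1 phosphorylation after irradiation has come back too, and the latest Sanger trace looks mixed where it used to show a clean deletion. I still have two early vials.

Your knockout has most likely been contaminated with parental cells. ATM-null cells usually grow more slowly, so a small carryover can take over in two months, explaining the band, restored KAP1 phosphorylation and mixed trace.

Deconvolve the trace with ICE or TIDE, or sequence the amplicon, to see which allele has appeared:

- An exact wild-type sequence means parental carryover or, less likely, a few unedited cells in the original clone. STR profiling won't help, because they share a background.
- A new indel that restores the reading frame means a revertant or a minor edited subclone has expanded, which calls for recloning or using an independent clone.

Either way, retire the current culture and thaw one early vial, leaving the other frozen. Handle it separately from the parental line, with its own medium bottle. Confirm the clean deletion, absent ATM band and loss of KAP1 Ser824 phosphorylation 30 to 60 minutes after about 5 Gy, and freeze ten or more vials promptly.

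Sanger can miss a minority below roughly 5 to 10%, so also test that thaw by deep amplicon sequencing or PCR specific for the wild-type allele. If it's positive, single-cell clone and validate two or three knockouts.

From then on, return to the bank every four to six weeks. Repeat key experiments done since the last clean check, as they may underestimate the knockout phenotype.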